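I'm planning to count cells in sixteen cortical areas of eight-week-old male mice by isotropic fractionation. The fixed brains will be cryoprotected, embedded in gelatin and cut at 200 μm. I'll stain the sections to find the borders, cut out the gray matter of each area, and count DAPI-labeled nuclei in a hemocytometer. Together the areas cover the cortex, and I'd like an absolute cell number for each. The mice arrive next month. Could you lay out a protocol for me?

Leave one hemisphere of every mouse unsectioned, and count its cortex whole. With your preparation, the regional counts add up to roughly a quarter to a third less than the intact opposite cortex, even without washes, and you may see no sign of it until you compare totals. Tissue may be lost along the way, or the whole cortex may include tissue that the regions omit. The cause is unsettled, so find out what your gap contains before scaling anything.

1. Define the outer cortical boundaries and decide how to treat white matter. Apply the same rules to both sides, since extra tissue on the intact side will look like loss.

2. Section and dissect the other hemisphere, pooling the pieces by area.

3. Homogenize each small area in a 1 ml glass homogenizer, in a total of 500 μl of dissociation solution containing DAPI. Sample directly, without washing.

4. In a few hemisphere pairs, save the sectioned side's white matter and trimmings that fall within the intact side's outline. Count them separately and add them to the regional sum.

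5. Compare the totals. If there was no gap, make no correction. If the added material closes the gap, correct only for any gray matter you missed.

6. If a consistent gap remains, the first thing to try is a factor for each mouse: F = total cells on the intact side / summed cells from matching tissue on the sectioned side. This correction has not been independently validated, and it assumes symmetric hemispheres and the same proportional loss in all regions and cell types. Corrected sums will equal the intact totals automatically, so don't present that agreement as evidence.

7. When you use F, multiply each area's count by that mouse's own factor before averaging across mice. Report the raw counts and the factors beside the corrected numbers.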